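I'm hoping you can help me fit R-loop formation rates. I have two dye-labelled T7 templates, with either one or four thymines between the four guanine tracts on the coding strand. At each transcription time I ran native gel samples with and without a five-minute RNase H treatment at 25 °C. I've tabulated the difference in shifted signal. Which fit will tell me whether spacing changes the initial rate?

Rebuild the table before fitting. Your one-thymine template probably forms a stabler G-quadruplex, whose R-loop can outlast mild digestion, making formation look falsely slow.

At each time, take both R-loop bands over total DNA in the untreated lane, then compare early linear slopes. Validate the bands with GMP-supplemented GTP replacements: ITP should abolish both, and 7-deaza-GTP just the slower. Neither should align with quadruplex-folded, untranscribed DNA.

Reports of this resistance are mixed, so also digest each template for increasing times at 25 and 37 °C.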